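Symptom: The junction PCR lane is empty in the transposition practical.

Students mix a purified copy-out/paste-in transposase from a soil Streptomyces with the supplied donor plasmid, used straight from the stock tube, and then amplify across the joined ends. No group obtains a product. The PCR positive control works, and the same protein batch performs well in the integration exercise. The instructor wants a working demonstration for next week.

Suspect the supercoiled donor before replacing reagents. Successful integration does not validate the conditions, because one transposase can favor supercoiled DNA as a target and linear DNA for end joining.

Digest the donor at a single backbone site, keeping both ends and their flanks, and only then add transposase. Cutting afterward cannot create missing junctions. Make this the main reaction, and run the same amount of undigested plasmid beside it, cutting that sample after stopping so both amplify comparably. This behavior is not established for most transposases, so try the pair before class.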